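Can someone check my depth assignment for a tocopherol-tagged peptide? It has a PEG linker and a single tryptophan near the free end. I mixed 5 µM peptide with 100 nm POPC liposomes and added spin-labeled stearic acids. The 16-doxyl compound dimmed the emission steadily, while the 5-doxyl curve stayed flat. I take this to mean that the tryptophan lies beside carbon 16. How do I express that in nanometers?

You cannot get a depth from those curves. The 16-doxyl group is mobile and probably snorkels to the interface, where it can quench a tryptophan sitting in water. True insertion would normally give some 5-doxyl response too. Snorkeling is an inference and doesn't fully explain your flat curve, so check probe incorporation. Then make three measurements.

1. Add increasing acrylamide to peptide in buffer and on liposomes, with 290 nm excitation. Plot unquenched over quenched intensity against concentration to get the slope, Ksv. Retaining roughly 60% or more of the buffer slope is compatible with exposure. Include untagged peptide, whose slope can fall somewhat even without binding.

2. Record both emission spectra. A maximum near 350 nm or a red shift suggests exposure, while brighter, bluer emission suggests insertion.

3. Titrate peptide into di-8-ANEPPS-labeled liposomes. A saturable change in the 455/525 nm excitation ratio, at 670 nm emission, shows that you aren't simply observing free peptide.

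Binding with continued accessibility puts your tryptophan at or just above the headgroups. Burial requires strong protection and matching spectra.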